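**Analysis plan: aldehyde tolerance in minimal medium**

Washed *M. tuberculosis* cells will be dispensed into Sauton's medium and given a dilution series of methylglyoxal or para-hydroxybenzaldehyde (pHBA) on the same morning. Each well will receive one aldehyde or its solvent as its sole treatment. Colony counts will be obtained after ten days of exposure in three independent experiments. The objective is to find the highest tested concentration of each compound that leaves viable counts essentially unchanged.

Separate schedules would be needed if these aldehydes were paired with copper, because timing can reverse their effects on copper killing. Methylglyoxal sensitizes on simultaneous addition and pHBA after 24 hours of pretreatment, while each appears protective on the other's schedule. These wells receive no copper challenge, so there is no order of addition to vary.

We will retain the common start and calculate log10(aldehyde count/solvent count) within each experiment. We will report the highest concentration that stays within a prespecified margin of zero in every repeat, provided all lower concentrations also do.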